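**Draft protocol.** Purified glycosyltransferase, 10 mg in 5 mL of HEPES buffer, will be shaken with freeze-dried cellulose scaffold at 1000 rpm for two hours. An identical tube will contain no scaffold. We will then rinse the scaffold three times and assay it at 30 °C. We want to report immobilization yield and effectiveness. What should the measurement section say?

**Comments.** The amount bound will have to be inferred from a difference, and an unselective measure sweeps other things in with its target. Caliper readings of small mouse cheek tumors run high for this reason, since the jaws also grip muscle.

If you use the activity difference, inactivated enzyme becomes that muscle, and you could report twice the real yield and half the real effectiveness. Shaking with the scaffold can inactivate enzyme that never leaves solution, and full stability in your second tube cannot exclude it. Build both numbers on protein:

1. Measure total protein and activity before loading (P₀, A₀) and in supernatant plus rinses (P₁, A₁), blanking the protein assay with buffer shaken with scaffold.
2. Check for precipitate, which would pass for bound protein.
3. Compare A₁/P₁ with A₀/P₀. A drop beyond replicate error signals inactivation.
4. Calculate yield as (P₀ − P₁)/P₀.
5. Calculate effectiveness as scaffold activity divided by [(P₀ − P₁) × A₀/P₀].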